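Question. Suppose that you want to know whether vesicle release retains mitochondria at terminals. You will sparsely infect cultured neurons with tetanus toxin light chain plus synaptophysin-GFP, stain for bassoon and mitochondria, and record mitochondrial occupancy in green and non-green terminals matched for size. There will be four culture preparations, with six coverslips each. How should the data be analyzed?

Model answer. Larger terminals hold mitochondria more often, but size matching deals with that.

The groups, however, depend on a detectable marker, and any such requirement loses real members that express it weakly. In cytometry, demanding the marker RORγt misses about half of one subset of Thetis immune cells in young mice. Here the missed members are terminals with enough toxin to cleave VAMP2 but too little GFP to see. They join the controls, so any dependence on release is understated and could be dismissed.

Neither a statistical test nor a stricter cutoff can make GFP-negative mean active. Give half of each preparation's coverslips a matched reporter-only virus instead, on the same day and equally sparsely. Score only GFP-positive terminals in both groups. Then compare occupancy between the viruses, treating coverslips as the units and the four preparations as blocks.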